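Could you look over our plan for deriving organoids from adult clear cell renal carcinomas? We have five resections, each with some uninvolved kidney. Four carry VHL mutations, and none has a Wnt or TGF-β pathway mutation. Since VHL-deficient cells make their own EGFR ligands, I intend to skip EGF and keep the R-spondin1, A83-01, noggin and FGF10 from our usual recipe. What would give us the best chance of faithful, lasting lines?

Put EGF back, and take out R-spondin1 and A83-01 from day one. These cancers usually need external EGF even though they make related ligands, and they generally manage without the other two despite lacking mutations in those pathways. Normal kidney epithelium does benefit from both. Your draft would thus deprive the tumour while supporting cells that can replace it.

Begin with Advanced DMEM/F12 plus B27, EGF at 50 ng/mL, N-acetylcysteine at 1.25 mM, nicotinamide at 10 mM and SB202190 at 10 µM. These doses are customary and have not been optimised for kidney. You can drop noggin and FGF10 as well. Add Y-27632 at 10 µM while dissociating and through the first week. Set roughly 20,000 cells in each 40 µL dome, keeping Matrigel above 75%, and anticipate a 1:2 or 1:3 split every two to three weeks.

Next, use your uninvolved kidney to check the recipe. Make a rich medium with all the supplements, including those you dropped, and a series missing one at a time. Seed tumour and normal cells at equal numbers across the series. On day 14, calculate for each sample:

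Ratio = organoids without the factor / organoids in rich medium.

A tumour ratio near one means the factor can go. If the normal ratio also drops, its removal favours the tumour. Examine the wells too, because counts would miss the hollow, cystic growth that can follow SB202190 removal. Then carry the combined omissions through several passages to expose any redundancy.

Finally, match each line to its resection by histology, mutations and copy number. Monitor 3p loss and, where present, the VHL mutant allele fraction, whose decline suggests normal overgrowth. The advantage of this medium is inferred from separate cultures, so these checks show whether it holds in yours. An occasional tumour will not need EGF, and rarer subtypes need their own testing.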